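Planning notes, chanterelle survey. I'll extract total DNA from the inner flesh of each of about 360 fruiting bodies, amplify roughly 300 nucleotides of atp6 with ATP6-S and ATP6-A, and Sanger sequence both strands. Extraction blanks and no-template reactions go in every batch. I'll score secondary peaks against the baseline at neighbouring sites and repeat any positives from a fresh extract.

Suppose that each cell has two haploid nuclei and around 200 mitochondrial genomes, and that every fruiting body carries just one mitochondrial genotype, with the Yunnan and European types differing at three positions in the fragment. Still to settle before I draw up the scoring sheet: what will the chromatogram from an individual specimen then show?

Total DNA includes nuclear DNA, so a stray copy of atp6 inserted in a chromosome could amplify alongside the mitochondrial gene. If it had diverged, it could in principle put second peaks into the trace of a specimen with only one mitochondrial genotype.

The copy numbers make that very unlikely to be visible. One insertion in each haploid nucleus gives two copies per cell against about 200 mitochondrial copies, or roughly 1% of the template. Sanger sequencing generally needs a minor sequence to reach roughly 10–20% before it stands clear of the baseline. Templates of similar length amplifying with similar efficiency will keep about their starting ratio, and any mutations in the insert's primer sites would usually reduce its share further. It would take dozens of nuclear copies per cell, or primers that strongly favoured the insert, to produce a scorable peak, and nothing here suggests either.

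Each specimen should therefore give a clean chromatogram with one peak at every position, apart from ordinary baseline noise and the poorly resolved bases just after the primer. At each of the three diagnostic sites, a Yunnan-type specimen will show only the Yunnan base and a European-type specimen only the European base. The reverse read will agree once it is reverse-complemented. The three differences will appear when traces from different specimens are aligned.

The scoring sheet needs columns for specimen and batch, blank results, the base at each diagnostic site on each strand, any secondary peak relative to the neighbouring baseline, the assigned type and any repeat result. Under these assumptions, the expected entry for every specimen is one haplotype, with single peaks at all three sites and no reproducible secondary signal.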